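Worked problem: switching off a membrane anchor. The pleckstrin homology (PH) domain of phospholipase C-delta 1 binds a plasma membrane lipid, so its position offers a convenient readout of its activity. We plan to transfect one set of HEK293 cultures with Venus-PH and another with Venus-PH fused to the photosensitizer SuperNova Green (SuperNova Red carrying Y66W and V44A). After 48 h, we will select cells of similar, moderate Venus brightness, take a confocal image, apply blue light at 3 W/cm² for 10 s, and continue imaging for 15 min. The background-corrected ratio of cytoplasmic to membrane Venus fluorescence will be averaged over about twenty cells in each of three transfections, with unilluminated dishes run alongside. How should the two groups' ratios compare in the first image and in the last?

The detail to notice is the tag's ancestry. SuperNova descends from KillerRed, a dimer that can disturb the localisation of its fusion partners. If SuperNova Green also self-associated, it could cluster the PH domain or strengthen its membrane binding, and the groups would differ before illumination. However, SuperNova Red was engineered to be monomeric, and the two further substitutions affect the chromophore and its surroundings inside the barrel, leaving the altered dimer interface intact. At moderate expression, there is little reason to expect mislocalisation.

In the first image, therefore, both groups should have similar, low ratios. The PH domain binds phosphatidylinositol 4,5-bisphosphate, giving a bright rim and dimmer cytoplasm with or without the tag.

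The blue pulse delivers 30 J/cm². SuperNova Green responds by generating reactive oxygen species, which preferentially damage the attached PH domain. The inactivated domain loses its grip on the lipid and carries Venus into the cytoplasm, raising the ratio. Venus is a poor photosensitizer, so Venus-PH should stay on the membrane, and any bleaching that dims both compartments equally cancels in the ratio. The damage is largely irreversible, and 15 min is too short for much new fluorescent protein to appear.

In the last image, the illuminated SuperNova Green fusion should have a clearly higher ratio than Venus-PH, which should remain near its starting value, as should both sets of unilluminated cells.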